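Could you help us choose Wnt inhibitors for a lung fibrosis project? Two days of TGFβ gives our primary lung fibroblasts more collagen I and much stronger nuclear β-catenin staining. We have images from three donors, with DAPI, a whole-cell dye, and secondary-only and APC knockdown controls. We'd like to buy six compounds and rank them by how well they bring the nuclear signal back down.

Before ordering, establish that there is Wnt activation to inhibit. TGFβ can increase β-catenin everywhere, brightening nuclei without inducing canonical transcription.

For each cell, divide mean nuclear by mean cytoplasmic intensity, first subtracting each compartment's secondary-only background. Compare with vehicle within donors. APC knockdown should raise this ratio. If TGFβ doesn't, your ranking could merely reward lowering protein abundance.

Results vary among laboratories, so test AXIN2 in your cells in matched serum. If activation holds, rank by that transcriptional readout, since imaging can miss inhibitors like ICG-001.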